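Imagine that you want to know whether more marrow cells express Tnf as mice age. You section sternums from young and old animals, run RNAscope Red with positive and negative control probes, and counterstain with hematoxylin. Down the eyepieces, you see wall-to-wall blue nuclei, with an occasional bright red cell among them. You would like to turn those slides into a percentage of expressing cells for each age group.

Most people would count the red cells in brightfield, and they would probably count too few. A cell loaded with precipitate is easy to see. A small cell with three dots against a dark nucleus, hemmed in by other dark nuclei, looks empty. You end up measuring the strong expressers and calling them the whole population.

Here is what to remember. That red precipitate is fluorescent. Before you call anything negative, image the very same slide through a TRITC/Cy3 filter. A mercury lamp on a widefield stand is sufficient.

Take two pictures of every field, brightfield first. Make the fluorescence exposure long enough for dim dots, and take a briefer one too if strong cells burn out. Use exactly those settings on your negative control. Be suspicious of any diffuse glow, or anything that appears in green as well, because bone and erythrocytes autofluoresce.

Next, lay one picture over the other. Brightfield tells you where the cells are, and fluorescence tells you how many dots they hold. A dot on a common border goes to neither cell. Use the negative control to fix limits for dot brightness, size and number, so that under 1% of its cells qualify. Say "not detected" only when a cell misses those limits in fluorescence and your positive probe confirms intact RNA.

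How much would you have lost? The evidence so far is limited and qualitative, and these scoring rules are sensible but untested, so find out. Score the same cells both ways and, class by class, divide the number positive only in fluorescence by the total positive in fluorescence. Check that small threshold shifts leave your age comparison standing.

Finally, show both views alongside the controls. Present how many cells are positive separately from how strongly they stain, treat amplified brightness as approximate, and use markers if you want to name lineages.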